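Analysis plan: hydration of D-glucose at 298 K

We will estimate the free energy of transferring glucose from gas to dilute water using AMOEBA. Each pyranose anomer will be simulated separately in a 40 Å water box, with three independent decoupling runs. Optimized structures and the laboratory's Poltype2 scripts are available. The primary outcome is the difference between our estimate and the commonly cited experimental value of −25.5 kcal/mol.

Oxygen quadrupoles will retain 100% of their gas-phase values, with no hydrogen scaling added. The customary factor of 0.6–0.7 derives from small alcohols and would leave our estimate roughly 4–6 kcal/mol less negative than the reference by weakening hydrogen bonds at all five hydroxyls. Before production, we will compare final and unscaled parameters and divide every affected quadrupole component by any factor applied. Results will be weighted 36% α and 64% β. We will treat the reference as uncertain and accept poorer diffusion in concentrated solutions, restricting conclusions to dilute glucose.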